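An incision assay is meant to reveal which DNA lesions a repair enzyme can cut. In standard buffer, APE1 readily cuts sites missing a base but barely touches those bearing a peptide. With less magnesium and slight acidity it cuts these too, for unknown reasons. Conditions that suit the standard example can thus disguise other candidates as negatives.

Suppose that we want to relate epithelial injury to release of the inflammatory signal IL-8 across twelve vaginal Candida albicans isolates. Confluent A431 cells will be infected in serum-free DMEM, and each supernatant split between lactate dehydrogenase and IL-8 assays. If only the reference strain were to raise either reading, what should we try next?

The reference corresponds to the ordinary lesion, the isolates to the peptide-bearing ones, and DMEM to the buffer. Here, though, the obstacle is understood. Most vaginal isolates filament poorly in serum-free DMEM, and both readings depend on the hyphal toxin candidalysin. Their agreement would lend false support to calling the isolates harmless.

Whether more yeast would compensate is unknown, so change the medium. Serum-starve the monolayers overnight in RPMI-1640, then infect in serum-free, phenol red-free RPMI at one yeast per 100 cells. Collect supernatants at 24 hours, and verify hyphal growth and reproducible damage before fitting any relationship with IL-8.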